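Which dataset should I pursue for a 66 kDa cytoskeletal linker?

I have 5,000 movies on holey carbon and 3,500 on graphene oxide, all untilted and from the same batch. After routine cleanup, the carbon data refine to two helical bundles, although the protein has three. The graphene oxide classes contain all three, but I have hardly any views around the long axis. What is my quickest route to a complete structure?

Use both, starting with a search of the holey carbon particles for molecules that still have three bundles. Routine cleanup favors big, crisp classes, so it can discard a whole-protein minority in precisely the orientations you need.

Learn what the third bundle looks like from your graphene oxide averages. Then go back to the carbon stack as it was before cleanup, take out the heavily populated two-bundle classes, and reclassify everything else in 2D with a higher class count. Adjust and rerun until new complete views stop appearing. Save thinly populated classes too, provided they show helices and the third bundle. Avoid substituting 3D classification, which may separate the forms less cleanly.

If the recovered angles fill your gaps, pool both intact sets, remove duplicates and refine. The third bundle should remain strong. If the right views exist but are too few, collect more untilted movies in thin unsupported ice.

This has not been widely tested, so count your own yield. Should no complementary views turn up, pilot a 30–35° tilt and check that the map improves despite the lost signal.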